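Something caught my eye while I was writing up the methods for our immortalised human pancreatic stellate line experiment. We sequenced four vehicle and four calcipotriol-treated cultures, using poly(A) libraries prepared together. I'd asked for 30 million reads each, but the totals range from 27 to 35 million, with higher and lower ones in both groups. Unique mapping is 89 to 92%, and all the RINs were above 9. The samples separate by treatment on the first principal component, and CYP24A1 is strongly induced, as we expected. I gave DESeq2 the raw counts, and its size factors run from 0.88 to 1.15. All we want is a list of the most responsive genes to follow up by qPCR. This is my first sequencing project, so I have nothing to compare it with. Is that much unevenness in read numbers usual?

Yes, that's entirely usual, and 27 to 35 million against a target of 30 million is a tight spread. Libraries are never quantified and pooled perfectly, and even twofold differences are routinely handled. DESeq2 corrects for depth through its size factors, and yours show that very little adjustment was needed. Raw counts were the right input, so you can go straight on to your list.

1. Keep genes with an adjusted p value below 0.05, checking that CYP24A1 has a positive fold change so you know the comparison runs the right way.
2. Rank them by shrunken log2 fold change from lfcShrink, which stops noisy, weakly expressed genes from crowding the top.
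3. Pick perhaps 10 to 20 that change at least twofold and behave consistently across replicates. Those with roughly 100 or more normalised counts in the higher group are usually easy to measure by qPCR.

For the follow-up, use fresh cultures if you can, with CYP24A1 as the positive control. Your sequencing data will also show whether your intended reference genes stay steady with calcipotriol.

In the methods, you could write: "Libraries yielded 27 to 35 million reads each, of which 89 to 92% mapped uniquely. Counts were normalised using the DESeq2 median-of-ratios method."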